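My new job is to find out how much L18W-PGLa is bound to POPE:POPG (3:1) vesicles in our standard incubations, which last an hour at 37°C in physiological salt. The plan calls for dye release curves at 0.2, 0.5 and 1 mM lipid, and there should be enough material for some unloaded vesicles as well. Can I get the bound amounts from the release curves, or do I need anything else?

I need more. Fitting equal-release doses against lipid gives an apparent partition coefficient that, for this very system, is anything up to about eight times the tryptophan one. That tells me they conflict without telling me which is closer. Even at 1 mM I can't assume complete binding, since by the spectra about half can remain free.

So my priority is to remove the vesicles from two or three mixtures and assay what stays in solution, alongside a no-lipid recovery tube. I'll compare both estimates with that, keeping concentrations, buffer, 37°C and the hour identical.

For routine numbers I'll try blank-subtracted spectra with the unloaded vesicles, fitting log-normal bands near 355 and 330 nm. A peptide-only standard fixes the free band's shape and converts its amplitude to free concentration. Bound per lipid is then (total − free)/lipid.

The spectral coefficient has no steady trend with either peptide or lipid, so one titration won't do. I'll scan every dose at all three lipid levels, and keep those values unless separation contradicts them.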